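A psychologist might reasonably assume that whoever benefits most from a distractor's predictable location has learned that location best. But someone who is barely distracted has little room to benefit. The learning score partly measures distractibility, and can inherit its correlations with other abilities.

An imaging analyst might equally assume that two smoothing filters of one width smooth equally. A filter confined by the brain's anatomy actually pools fewer points, and can come out ahead simply because the score penalises pooling. In each field, a side property must be accounted for before the score means what it claims.

**Worked case**

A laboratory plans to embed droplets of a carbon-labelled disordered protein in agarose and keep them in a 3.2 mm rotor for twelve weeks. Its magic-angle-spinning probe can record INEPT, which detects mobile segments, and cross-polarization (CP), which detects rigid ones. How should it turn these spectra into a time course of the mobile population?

A population is to be inferred from a signal whose yield per molecule may change. Wherever that happens, the samples with the best yield seem the most populous. INEPT yield improves with rapid motion, much as the earlier scores improve with distractibility or reduced pooling. Should motion quicken with age, late spectra would overstate the mobile population.

Such droplets can indeed give larger, narrower INEPT peaks after solid has accumulated, probably because their liquid portion tumbles faster. The evidence is narrow and other laboratories' results vary, so each preparation needs checking.

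Record both spectra immediately, repeatedly over two days, and then through the remaining weeks. Expect separate curves: CP may be present within hours, and INEPT may keep growing once CP is constant. At each age, measure the proton and carbon transverse relaxation times, T2H and T2C. With total transfer delays tH and tC, divide the INEPT area by exp(−tH/T2H − tC/T2C), and plot this approximate relative population beside the raw area.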